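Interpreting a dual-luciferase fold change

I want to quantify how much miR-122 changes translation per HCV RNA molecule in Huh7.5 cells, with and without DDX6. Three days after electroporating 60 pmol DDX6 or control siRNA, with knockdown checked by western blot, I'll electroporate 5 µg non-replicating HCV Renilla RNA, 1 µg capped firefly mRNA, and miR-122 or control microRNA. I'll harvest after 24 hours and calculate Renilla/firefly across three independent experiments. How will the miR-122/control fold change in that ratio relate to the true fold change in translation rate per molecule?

Dual-luciferase normalisation reports translation per molecule only when the treatment leaves the relative abundance of the two RNAs unchanged. That is often reasonable for capped reporters of similar stability. HCV RNA, however, is uncapped, and miR-122 binding at its 5′ end protects it from exonucleases such as Xrn1. The capped firefly RNA corrects for delivery but does not share this protection.

Without replication, the input RNA decays throughout the 24 hours, and Renilla reflects translation rate multiplied by the RNA surviving over time, weighted by luciferase turnover. The effect can be substantial: as a rough illustration, doubling the RNA half-life could double the signal or more with no change in translation. DDX6 also participates in RNA decay, so this factor cannot be assumed to cancel between knockdown and control.

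The measured fold change will therefore probably overstate the true stimulation of translation per molecule, and a change after DDX6 depletion could reflect stability, translation or both. Intact HCV RNA should be measured over an early time course in all four conditions, preferably by northern blot, and luciferase production divided by RNA abundance over the same interval. Readings at roughly 2 to 4 hours reduce the bias, while a seed-site mutant tests specificity but cannot separate the two effects.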